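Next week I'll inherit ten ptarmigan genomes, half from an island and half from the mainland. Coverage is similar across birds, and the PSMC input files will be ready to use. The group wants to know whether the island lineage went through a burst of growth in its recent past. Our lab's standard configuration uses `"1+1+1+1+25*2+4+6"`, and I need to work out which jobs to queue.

A short burst of growth is just what PSMC's single-interval artifact looks like. Our configuration splits the first interval, which is the customary fix, and it's tempting to assume that I'm covered. Yet splitting is capable of giving a spike to a genome that had none. Whether it does so in birds isn't established, and our standard run alone could never tell me.

That means thirty jobs. Every bird gets our usual pattern, the two-way `"2+2+25*2+4+6"` and, above all, the unsplit `"4+25*2+4+6"`, with its input and remaining flags untouched.

On each bird's overlay, I'll look for one step towering over its neighbors. If it's there in some versions and gone in others, I won't call it growth, and I'll feature the version with the mildest such steps. Wide humps won't count against a curve. If it's always there, I'll examine coverage and filtering and treat that stretch as undecided without another method's support. Smooth agreement means using the default.

My report will include the rule, every assignment and all the curves. I'll tell the group that island and mainland differ only if they also do so with all ten birds on one pattern.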